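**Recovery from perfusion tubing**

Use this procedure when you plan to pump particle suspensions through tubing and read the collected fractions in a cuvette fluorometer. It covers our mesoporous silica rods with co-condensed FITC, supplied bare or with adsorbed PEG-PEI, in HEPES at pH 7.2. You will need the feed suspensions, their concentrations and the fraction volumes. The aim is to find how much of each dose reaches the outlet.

1. Record each feed's peak emission at 1 mg/ml in 25 mM HEPES, pH 7.2, under 488 nm excitation. Expect coated rods to be about 5 to 20 times fainter despite their positive charge.
2. Make a separate dilution series from each feed in perfusion buffer. This step matters most, because a bare-rod curve would report the coating's lower brightness as loss in the tubing.
3. Add 0.3 ml of 10 M NaOH to 2.7 ml of each fraction, standard and blank. This gives them all the same dilution and 1 M alkali.
4. Rock overnight in capped plastic tubes to dissolve the silica. Keep both series, as there is no proof that digestion removes the brightness gap.
5. Read everything in one sitting at 490 nm excitation and 520 nm emission. Hold slits and gain constant so that the slopes apply to the fractions.
6. Calculate (signal − blank)/slope from the corresponding feed's curve. Multiply by each fraction's collected volume, sum the masses, and report the total as a percentage of the dose.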